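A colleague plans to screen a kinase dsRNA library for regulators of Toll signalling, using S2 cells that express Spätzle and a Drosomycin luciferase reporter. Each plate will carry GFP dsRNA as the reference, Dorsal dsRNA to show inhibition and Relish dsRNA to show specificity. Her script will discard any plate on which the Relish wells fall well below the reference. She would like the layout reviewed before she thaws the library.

Each reading in this screen will come from luciferase made while the cells express Spätzle and gradually lose the targeted protein. A well can dim because that protein relays the signal or because it supports something else the response needs. Belonging to another pathway therefore does not guarantee that a gene is a neutral control.

Relish is a case in point. Its knockdown lowers this reporter in at least one stock of S2 cells, as Dorsal and MyD88 knockdowns do, whereas Imd knockdown leaves the response intact. Whether Relish itself relays the Spätzle signal is unsettled, but upstream Imd signalling is not the cause. With such cells, her script could throw out good plates.

The main revision is to use Imd dsRNA for specificity and MyD88 dsRNA for inhibition. PGRP-LC, Tab2 and Kenny dsRNAs spare the reporter in that stock too, but they are weaker choices because their silencing efficiency has not been established.

Since laboratories disagree about Relish, she should spend one plate on her own stock first.

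1. Assign triplicate wells to GFP, Relish, MyD88 and Imd dsRNAs, both with and without Spätzle.
2. Deliver 0.4 μg dsRNA per 1.2×10^5 cells in a 96-well plate, along with the reporter, normaliser and, where needed, Spätzle plasmids. Incubate at 26°C and read at 48 h.
3. Include Attacin A reporter wells without Spätzle, and give them heat-killed E. coli for 4 h. Require suppression by both Relish and Imd dsRNAs.
4. Verify that Drosomycin induction, relative to GFP, is blocked by MyD88 dsRNA and preserved with Imd dsRNA.
5. Compare normalised Relish and GFP signals in the Spätzle wells. Relish qualifies as an extra negative control if the signal is unchanged, and is excluded if it is lower.

I recommend approving the screen once the script judges plates by their MyD88 and Imd wells.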